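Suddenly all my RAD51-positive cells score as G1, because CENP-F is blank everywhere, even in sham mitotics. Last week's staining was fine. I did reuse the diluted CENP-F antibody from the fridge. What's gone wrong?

The reused CENP-F dilution has most likely gone off. Dilute antibody is depleted with each use, sticks to the tube and can grow microbes in blocking buffer. Mitotic cells should be clearly positive, so blank ones mean the stain has failed and this run's G1 calls are invalid.

Make a fresh dilution from the stock and try it on a spare sham coverslip at last week's concentration, with the old dilution on a second one. You should see bright G2 nuclei and kinetochore dots in early mitosis. If only the fresh one works, you have your answer.

If both are blank, suspect the secondary or the imaging. Put last week's slide on the microscope with today's settings. If that is blank too, check the laser, filter and exposure. If it looks fine, make fresh secondary and confirm that it matches the CENP-F host species. Should that fail, try another primary aliquot with fresh fixative and Triton, or switch to geminin or cyclin A as your S/G2 marker.

You can probably rescue this experiment. Soak the coverslips off in PBS, reblock, and restain with fresh CENP-F antibody overnight at 4°C, followed by secondary. Image the RAD51 first in case it fades. If they won't lift, integrated DAPI intensity gives a rough split between G1 and G2, though it will miss early S.

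From here on, dilute this antibody on the day, and check a few sham mitotics before scoring each batch.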